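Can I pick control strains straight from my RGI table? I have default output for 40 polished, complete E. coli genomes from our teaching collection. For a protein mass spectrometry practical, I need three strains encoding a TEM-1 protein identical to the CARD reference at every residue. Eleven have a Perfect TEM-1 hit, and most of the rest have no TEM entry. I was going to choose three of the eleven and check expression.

Yes, go ahead. Default RGI output can mislead when you want to declare a gene absent, because a slightly altered copy may miss the bitscore cutoff and be hidden as Loose. That question calls for reviewing Loose hits by identity and coverage and checking with another tool. You, however, require identity at every residue, which is exactly what Perfect means. Any variant hidden by the cutoff would fail your requirement anyway. Choose three of the eleven, note the RGI and CARD versions, and check expression as planned.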